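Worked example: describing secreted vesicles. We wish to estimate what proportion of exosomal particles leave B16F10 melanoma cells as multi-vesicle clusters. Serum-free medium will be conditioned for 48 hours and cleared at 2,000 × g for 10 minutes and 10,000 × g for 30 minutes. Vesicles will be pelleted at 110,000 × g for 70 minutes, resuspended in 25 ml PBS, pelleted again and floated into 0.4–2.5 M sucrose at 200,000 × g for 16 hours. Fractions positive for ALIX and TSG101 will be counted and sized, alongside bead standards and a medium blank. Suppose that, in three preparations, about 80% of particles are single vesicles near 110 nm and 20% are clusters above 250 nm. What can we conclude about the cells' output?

I am comparing particles in a finished preparation with particles leaving a cell, so what happens in between? The vesicles are packed into a pellet twice at 110,000 × g, which readily sticks them together, and resuspension separates them incompletely. Aggregates retain ALIX and TSG101 and float at much the same density as single vesicles, so the gradient will not remove them.

Would my controls cancel this? Beads check sizing, and the blank checks background, but neither contains vesicles being compacted. Three preparations simply repeat the same treatment. To explain the result, roughly half the vesicles would need to end up in clusters of four, or more in larger ones, which is plausible after two pelletings. Meanwhile, the 10,000 × g spin may discard real large clusters, and I have no reason to expect those errors to balance.

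I can therefore conclude only that 20% of the recovered particles are clusters. Many probably formed during isolation, and the secreted proportion remains unknown. I would split a short, gently cleared collection, measure one part unpelleted or after size-exclusion chromatography, and put the other through this protocol. Comparing them by marker-specific particle analysis and cryo-electron microscopy would show how much clustering processing adds.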